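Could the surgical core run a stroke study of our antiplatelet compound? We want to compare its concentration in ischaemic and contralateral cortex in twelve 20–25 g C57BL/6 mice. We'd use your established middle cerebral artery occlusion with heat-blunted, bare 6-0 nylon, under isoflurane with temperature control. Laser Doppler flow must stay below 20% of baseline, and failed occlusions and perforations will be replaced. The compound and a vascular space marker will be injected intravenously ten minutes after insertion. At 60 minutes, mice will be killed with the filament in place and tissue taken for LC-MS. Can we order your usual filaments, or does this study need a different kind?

The usual filament was established for producing ischaemia in animals with normal platelets, so I first wonder whether your compound could undo the occlusion. Bare nylon seals less consistently than a silicone-coated tip, and clot around an imperfect fit might contribute to the blockage. However, the obstruction is mainly mechanical, and heat-blunted 6-0 is a conventional match for mice of 20 to 25 g. You also establish the flow drop before dosing and require it to persist, so any meaningful reopening would show on the Doppler trace.

Bleeding is the next possibility, since platelet inhibition could worsen a perforation and leave drug-rich blood in the sample. But perforation generally happens at insertion, ten minutes before the compound arrives, and those animals will be replaced. Haemorrhagic transformation is mainly a concern with longer ischaemia or reperfusion. Killing at 60 minutes with the filament in place makes it unlikely and also avoids injury from withdrawal.

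Coated filaments are often preferred for more reproducible infarct volumes, but you are measuring concentration within each animal after a verified occlusion. Here their likely benefit is a few fewer replacements, which has to be set against changing a technique the surgeons already know. Could nylon take up the compound? Its exposed surface is tiny, and silicone would be more likely to absorb a lipophilic drug. Unequal blood content between hemispheres is addressed by your vascular marker, while reduced delivery to ischaemic cortex is part of what you are measuring and would occur with either filament.

I am fairly confident that this study needs nothing different. Order the usual heat-blunted, bare 6-0 filaments and run it as planned.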